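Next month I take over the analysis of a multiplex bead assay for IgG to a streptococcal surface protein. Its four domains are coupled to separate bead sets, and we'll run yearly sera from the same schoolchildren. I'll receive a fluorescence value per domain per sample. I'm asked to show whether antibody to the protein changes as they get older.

Before collapsing four readings into one, I need each domain's normalised log signal plotted by age. If one stays high and on top, the maximum will miss changes underneath, and an average will shrink them, possibly to almost nothing. That happens on arrays with pneumococcal ZmpB in infants. I don't know that it happens with our antigen on beads, so the plots are my check.

If the domains move in parallel, I'll use one score. If the brightest holds still while others shift, I'll present that domain and the others separately.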